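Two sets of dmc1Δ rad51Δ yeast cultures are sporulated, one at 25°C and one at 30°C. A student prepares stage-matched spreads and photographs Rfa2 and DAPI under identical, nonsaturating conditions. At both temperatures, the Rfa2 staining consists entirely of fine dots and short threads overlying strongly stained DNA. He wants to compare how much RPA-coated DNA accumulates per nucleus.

**1. What is the usual measurement, and when does it fail?**

One sums nuclear Rfa2. This overstates resected DNA when large clumps occupy DAPI-poor regions, as in low-Red1 strains and even nonresecting rad50S cells.

**2. Does that objection apply here?**

It does not, because all his staining forms dots and threads on chromatin.

**3. How should he proceed?**

He should total each nucleus, subtract area times background per pixel, and compare replicate cultures without clump correction. The result reflects overall RPA-coated DNA, combining break number and tract length.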